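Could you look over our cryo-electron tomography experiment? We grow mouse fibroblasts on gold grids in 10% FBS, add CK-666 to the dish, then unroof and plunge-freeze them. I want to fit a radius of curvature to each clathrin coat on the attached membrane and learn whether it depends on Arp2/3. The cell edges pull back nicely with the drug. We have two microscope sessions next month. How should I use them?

Cells exposed to CK-666 in 2–10% serum still contain abundant branched actin, so tomograms from your present preparation could make Arp2/3 look less important than it is. Retracting edges do not tell you what remains beside the coats.

Prepare fresh grids as follows.

1. Once the cells have attached, give them about 18 hours in DMEM containing 0.1% FBS.
2. Change to L-15 containing 0.1% FBS and 200 µM CK-666 for 4 hours, at 37°C with no added CO₂.
3. Take vehicle grids through the same changes with 0.2% DMSO, and leave another set in 10% FBS. Serum withdrawal modestly promotes flat coats, so the starved vehicle grids are your baseline.
4. Move each grid quickly into ice-cold 100 mM PIPES-KOH, pH 6.9, with 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin. Unroof by your usual grid procedure and freeze immediately. Never park grids in warm growth medium, where branches reappear within half a minute.
5. Spend the first session establishing inhibition. For each condition, divide the number of coats touching branched networks by the number examined. Controls should have networks and most treated coats should have none. Disregard unbranched filaments. The serum evidence is qualitative and comes from platinum replicas, so your own tomograms must confirm that the regimen works on grids.
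6. Use the second session for radii, areas and counts of flat, domed and spherical coats. Expect a shift toward larger, flatter coats, and check the enlargement by fluorescence in intact cells. If branches stayed common, unchanged radii would be inconclusive.

Try a few spare grids beforehand. Should the fibroblasts lift off, leave out the overnight step and use 100 µM for 4 hours in 0.1% FBS. Should they fail in low serum altogether, keep the serum and describe the inhibition as partial.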